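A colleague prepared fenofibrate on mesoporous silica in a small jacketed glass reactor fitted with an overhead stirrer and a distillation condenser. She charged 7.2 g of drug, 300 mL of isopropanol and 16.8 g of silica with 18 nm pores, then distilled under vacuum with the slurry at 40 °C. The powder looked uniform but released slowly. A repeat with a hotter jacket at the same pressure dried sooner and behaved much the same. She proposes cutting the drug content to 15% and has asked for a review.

The loading should stay at 30% until she has tried distilling at atmospheric pressure. Her repeat did not really test temperature. In a reactor, just as in a rotating flask, pressure fixes the boiling point, so the hotter jacket mainly removed solvent faster. A cool slurry probably reaches saturation before the drug has entered the pores, and the resulting crystals slow release. I recommend the following run.

1. Dissolve the same amount of drug in 300 mL of ethyl acetate and add the same amount of silica. Isopropanol tends to leave more crystals, although replacing it is likely to help less than raising the temperature.
2. Disconnect the pump, vent the receiver and stir enough to suspend the solids. Heat until the slurry boils at about 77 °C on the internal probe, and distil until no free liquid remains. This is the essential change.
3. Reconnect the pump only at that point, hold below 10 mbar for 30 minutes and measure residual solvent. Record the drying temperature, as the best value is unknown.
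4. Examine fresh and stored samples by calorimetry and X-ray diffraction. Melting around 80 °C points to external crystals, and melting at 60–65 °C to confined ones. Diffraction may pick up traces that give no thermal peak.
5. Follow non-sink dissolution for two hours to catch precipitation. Compare with a cool batch from the same solvent using f2 = 50 log10[100/√(1 + D)], where D is the mean squared difference in percent released over the time points. A result under 50 means the curves differ.
6. Decide the loading last. For these pores, 20–30% is reasonable, whereas about 35% risks recrystallization in storage.

Support for this procedure comes from small rotary evaporator batches, and the mechanism is inferred. The comparison in step 5 will show how well it carries over to her reactor.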